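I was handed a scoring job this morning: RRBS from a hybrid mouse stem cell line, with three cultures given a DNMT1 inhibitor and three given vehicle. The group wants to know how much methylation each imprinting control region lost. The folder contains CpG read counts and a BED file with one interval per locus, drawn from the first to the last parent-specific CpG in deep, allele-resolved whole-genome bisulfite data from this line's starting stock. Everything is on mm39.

My first question is whether these intervals could leave out imprinted CpGs. That happens with catalogue coordinates, which can cut a region short or divide it in two. RRBS reads come in patches, and a patch lying in a gap or flank can hold nearly all of a locus's signal. With such coordinates I would inspect the surroundings and merge or extend where the imprint continued.

These intervals, though, were mapped by allele in this very line, with coverage that continued past the edges. Each already spans the whole parent-specific run. They also come from data independent of the treatment comparison. I have nothing to repair, so ordinary overlap is right.

1. I will keep CpGs with at least 20 reads in all six cultures, so that each score rests on the same sites.

2. I will intersect them with the BED file as supplied. Padding would only bring in DNA already known to lack the imprint.

3. For each site and culture, I will calculate 100 × methylated reads / total reads.

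4. I will average those percentages within each interval, regardless of significance. Picking only significant sites would overstate the drug's effect.

5. I will check that the vehicle cultures sit near 50%. If a locus has lost its imprint in the controls since the stock was sampled, it cannot tell me much about the inhibitor.

6. I will subtract the treated mean from the vehicle mean and report the loss in percentage points, alongside individual culture scores and CpG counts.

If an interval has no adequately covered sites, I can mark it unassessable, because here that really does mean the library missed the region. Scores based on very few sites will get a note saying so. I can start the intersection now.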